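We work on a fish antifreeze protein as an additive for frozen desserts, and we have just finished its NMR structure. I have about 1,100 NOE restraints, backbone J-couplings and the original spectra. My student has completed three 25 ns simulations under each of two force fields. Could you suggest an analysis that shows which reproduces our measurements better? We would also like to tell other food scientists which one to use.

Start by treating each set of three runs as a single sample, as your NMR tube was. Judging them individually inflates violations whenever they explore different conformations.

1. For every restraint, compute R = [(r₁^−p + r₂^−p + r₃^−p)/3]^(−1/p), with each run's distance averaged using that same p. Try both 3 and 6, since 6 applies when the window greatly exceeds the tumbling time.

2. Add up the amounts by which R exceeds its bound and divide by the total restraint count. Don't repeat pseudoatom corrections already in your file.

3. Take the largest violations back to your spectra. A single misassigned side chain can tip the outcome. Rescore both force fields after any supported change, and publish the original scores too.

4. Compare J-couplings, hydrogen bonds, surface areas and compactness, then see whether your conclusion survives dropping each run.

Limit your claim to this antifreeze protein. Replicates cannot reveal how much the answer changes between proteins. Advice for the wider field would require dozens of them, compared on several metrics using mixed-effects models with protein as a random effect.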